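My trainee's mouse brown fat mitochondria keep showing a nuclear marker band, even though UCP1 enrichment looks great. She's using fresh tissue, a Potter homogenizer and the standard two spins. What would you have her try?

I'd have her homogenize more gently and repeat the slow spin before pelleting the mitochondria. Two spins give a crude prep that often contains some nuclear material, however good the UCP1 enrichment looks. These are the causes I'd consider, in order:

- She may be carrying over some of the loose nuclear pellet. Have her filter through gauze, spin at 800 g for ten minutes, leave the last few millimeters of supernatant behind, and repeat in a clean tube.
- The homogenizer may be breaking nuclei, releasing fragments that pellet with mitochondria. She should mince finely and use four to six slow strokes with a loose pestle in ice-cold buffered 250 mM sucrose. A stringy pellet points to released chromatin.
- Fat may be trapping debris and carrying it between tubes. For brown fat, it helps to spin first at 8,500 g for ten minutes, discard the fat and supernatant, and wipe the walls. She can then resuspend, do the slow spins, and pellet and wash twice at 8,500 g.
- The marker may be misleading. Transcription factors such as c-Jun, Jun-D, CREB and STAT3 also reside in mitochondria in some cells, where extra spins won't remove them, though this may not hold in mouse brown fat. Soluble nuclear proteins also leak during homogenization. Histone H3 and lamin B1 are safer choices.

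The quickest check is to probe her existing samples for H3 and lamin B1 beside a dilution series of homogenate, and look at a drop of the prep with Hoechst. Intact nuclei indicate carryover, while specks or strands suggest breakage. If both checks are clean, suspect the original marker or antibody.

A faint residual band rarely matters for respiration or UCP1 blots. For proteomics or localization claims, I'd add a Percoll gradient if H3 or lamin B1 persists, pooling mice to cover the loss. If she's measuring respiration, include about 0.2% fatty-acid-free BSA to bind the fatty acids that activate UCP1, and wash it out before the protein assay.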